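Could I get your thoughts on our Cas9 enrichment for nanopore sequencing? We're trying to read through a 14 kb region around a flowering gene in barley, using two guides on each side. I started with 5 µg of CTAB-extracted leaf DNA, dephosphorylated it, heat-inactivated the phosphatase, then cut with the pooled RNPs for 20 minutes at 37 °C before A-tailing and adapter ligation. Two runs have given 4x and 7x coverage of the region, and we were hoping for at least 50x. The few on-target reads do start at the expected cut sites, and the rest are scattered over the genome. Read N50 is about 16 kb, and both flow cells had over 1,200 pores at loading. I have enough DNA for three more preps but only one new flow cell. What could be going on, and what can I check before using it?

My best bet is that too few target molecules are being cut and ligated. Reads starting at the right sites show that some cutting occurs, but it could be only a few percent. Mostly off-target reads are normal, even in good runs.

Check cutting first, since CTAB carryover or weak guides could limit it. Digest a few hundred nanograms at your usual DNA and RNP concentrations, then run qPCR across each cut site against a no-Cas9 control, normalising to an uncut locus. Aim for at least 80% loss of template on each side. Also test each RNP on a PCR product from your cultivar. If both cut poorly, replace the guide, or the Cas9 if all four struggle. If the PCR product cuts well but genomic DNA doesn't, clean up the DNA. Should that fail, see whether more RNP per microgram helps, since concentrated sheared DNA can tie up Cas9, though long DNA like yours may not. Confirm that the PAMs face into your region, because Cas9 stays bound to the PAM-distal end and hinders ligation.

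DNA length comes next. With a 16 kb N50, many copies will be broken within your target, especially if coverage sags away from the cuts. Look for DNA mostly above 40 to 50 kb on a pulsed-field gel or genomic TapeStation assay. If it falls short, use a short-fragment elimination kit, allowing for losing up to half, or extract from nuclei of young, dark-treated leaves.

Incomplete dephosphorylation is the third candidate, and would move to first if your runs produced several gigabases of background. Use fresh phosphatase for 30 minutes, then mix only by flicking, as every new break can take an adapter. Low total yield despite good cutting points instead to tailing or ligation, so replace the dATP, Taq and ligase.

Spend one prep's worth on these checks and put the remaining 10 µg towards one scaled-up library. Try a little on a nuclease-washed old flow cell, if either has pores left. If target yield stays poor, overlapping long-range PCRs should easily exceed 50x, provided you don't need methylation.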